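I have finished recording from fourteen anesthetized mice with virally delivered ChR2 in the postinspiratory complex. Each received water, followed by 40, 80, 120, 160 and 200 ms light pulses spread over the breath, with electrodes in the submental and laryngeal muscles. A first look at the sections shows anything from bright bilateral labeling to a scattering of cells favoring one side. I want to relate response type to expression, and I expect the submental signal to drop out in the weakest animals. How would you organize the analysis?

A swallow is all-or-none, so its order and duration hardly depend on the pulse that triggers it. That matters because your weakest animals may keep their submental signal. Sparse, unbalanced expression can activate both muscles in reverse order, and scoring by which channels fire would call that swallowing.

For every trial, take laryngeal minus submental peak time. Fit burst duration against pulse duration within each mouse and pattern, then sort the responses:

- Swallows have positive lags and near-zero slopes, and outlast your shortest pulses.
- Atypical mixed responses show two clear bursts within the pulse, with negative lags and positive slopes.
- Laryngeal activations track the light with little or no submental activity.
- Nonresponses show no evoked burst.

Flag borderline trials, and test the rules on your water swallows without requiring matching size. Then have a blinded colleague count cells per side, compare the categories with total and imbalance, and present atypical mice separately.

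Support for this pattern is still slim. If your low-count mice are also your asymmetric ones, you cannot tell which feature is responsible.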